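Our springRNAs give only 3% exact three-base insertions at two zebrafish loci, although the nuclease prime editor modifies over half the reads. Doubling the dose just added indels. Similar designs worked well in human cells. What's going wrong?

My best bet is the missing homology arm. SpringRNAs depend on NHEJ to capture the new overhang, whereas early zebrafish embryos rely heavily on polymerase theta-mediated end joining and often repair that junction imprecisely. A pegRNA with a short arm can give several times more exact insertions, probably because the new strand has something to anneal to. Cutting is already efficient, so more editor just adds indels.

Sort your existing reads by outcome to separate the main possibilities:

1. If deletions with microhomologies or inserts with faulty junctions dominate, repair is the likely problem. Try a pegRNA with the same spacer and about 13 nt of homology after the insert. Have the edit disrupt the seed or PAM to prevent recutting.

2. If hardly any reads contain even part of the insert, reverse transcription may also be weak. The enzyme is working well below 37°C, and the primer binding site can pair with the spacer or be degraded. Incubate at 32°C, compare binding sites of about 7, 10 and 13 nt, and order chemically protected guide ends.

3. If the insert is often present with extra bases matching the scaffold, the enzyme is reading past your template. An abasic spacer between template and scaffold reduces that, but unlike in human cells, it seems to add few if any exact insertions in embryos, so the arm is still the better fix. Extra bases copied from the flanking genome point back to polymerase theta.

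Next, I'd return to the original dose and compare the current springRNA and the homology-bearing pegRNA at both loci, since the gain varies by site. Inject into the cell at the early one-cell stage, keep everything at 32°C, and sequence three pools of ten embryos per condition. Score exact alleles across the whole window, since searching for the three bases alone overcounts. Divide by all reads, because their share of edited reads can rise without any more exact alleles.

If neither locus improves, try a nickase editor with the pegRNA for fewer indels, or Cas9 with a single-stranded oligo donor. Avoid NHEJ inhibitors with springRNAs, as they block the pathway you need. If you only want lines, raise some fish now, because 3% can still yield founders with enough screening.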